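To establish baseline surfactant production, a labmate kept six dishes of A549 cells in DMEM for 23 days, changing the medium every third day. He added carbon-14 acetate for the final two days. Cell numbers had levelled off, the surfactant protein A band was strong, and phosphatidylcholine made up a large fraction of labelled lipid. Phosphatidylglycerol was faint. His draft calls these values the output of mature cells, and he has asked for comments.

The baseline needs repeating with a one-week culture. Everything he describes fits a monolayer in metabolic decline: growth stops, surfactant protein A comes back, and phosphatidylglycerol synthesis fades. A large phosphatidylcholine fraction can coexist with very little total incorporation.

He should put 200,000 cells into each 90 mm dish, using low-glucose DMEM with 10% serum and his existing feeding interval. Labelling should run from day 5 to day 7 in serum-free medium with 0.5 µCi/mL carbon-14 acetate. An extra set labelled from day 2 to day 4 would better capture phosphatidylglycerol.

For secretion, he should count extracted medium lipids, scale counts per millilitre to the full volume, and divide by cellular protein, with a per-cell cross-check. Thin-layer chromatography of the cells should be reported in counts as well as fractions. An unlabelled sister well stained with annexin V and propidium iodide will show whether dying cells could be contributing lipid.

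The best day is less certain than the late deterioration, and adding day 10 would help him bracket it.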